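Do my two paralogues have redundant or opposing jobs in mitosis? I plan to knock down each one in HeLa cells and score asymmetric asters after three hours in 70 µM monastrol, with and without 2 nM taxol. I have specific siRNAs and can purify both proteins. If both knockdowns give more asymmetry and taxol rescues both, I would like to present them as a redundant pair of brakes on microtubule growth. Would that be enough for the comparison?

No, because matching asters could hide opposite roles. In HeLa cells, removing the assembly promoter DRG1 gives the very taxol-rescued asymmetry that people usually attribute to removing a brake. Your result would implicate both paralogues in spindle dynamics, and you would need to find each one's direction separately.

Start by incubating 1 µM protein with 5 µM tubulin, one-fifth fluorescently labelled, and 1 mM GTP for 30 minutes at 37 °C. Fix and look for filaments, confirming that buffer and BSA controls have none. To detect inhibition, run another set with enough tubulin for the controls to assemble. Next, put control cells and each knockdown on ice for an hour, rewarm them, and follow prometaphase spindle volume. Include time zero, since surviving microtubules can seed recovery.

Labs get differing results on what the asymmetry reflects, so also compare EB3 comet speeds in mitotic cells from each knockdown and the control. Read it as faster plus-end growth only where comets are faster. Assign each paralogue a role where its biochemistry and regrowth agree, and build your comparison on those roles.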